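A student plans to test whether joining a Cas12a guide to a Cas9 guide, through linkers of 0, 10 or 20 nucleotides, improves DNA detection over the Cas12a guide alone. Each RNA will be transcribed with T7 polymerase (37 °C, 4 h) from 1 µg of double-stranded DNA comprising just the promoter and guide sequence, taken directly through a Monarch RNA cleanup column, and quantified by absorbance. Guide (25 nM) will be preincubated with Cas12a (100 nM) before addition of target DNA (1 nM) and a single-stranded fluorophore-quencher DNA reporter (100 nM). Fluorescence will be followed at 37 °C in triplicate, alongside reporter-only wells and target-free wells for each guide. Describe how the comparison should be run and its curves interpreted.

Some template will survive the column, but it is double-stranded and has the guide's repeat beside the spacer instead of a TTTV PAM, so it should activate Cas12a poorly. Any such activation, or DNase carried in with a guide, would show in that guide's target-free wells, while reporter-only wells reveal nuclease in the buffer.

Run the comparison as planned, with all four guides on one plate, converting absorbance to molarity using each RNA's length. Start reactions together, read every minute or so, subtract each guide's target-free curve, and compare initial slopes, since plateaus mainly reflect reporter exhaustion. A fusion improves detection if it reproducibly gives a faster target-dependent rise than the Cas12a guide alone, with similarly low background.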